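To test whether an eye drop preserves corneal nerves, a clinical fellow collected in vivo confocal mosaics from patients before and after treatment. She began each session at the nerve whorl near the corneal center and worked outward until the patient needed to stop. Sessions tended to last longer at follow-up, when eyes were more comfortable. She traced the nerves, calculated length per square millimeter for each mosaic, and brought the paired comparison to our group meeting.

Dividing traced length by each mosaic's own area is almost everyone's first choice, but here it mixes nerve change with imaging reach. The plexus is dense around the whorl and generally sparser farther out. Short baseline sessions omit that sparse territory and overstate density, so larger follow-up mosaics could suggest nerve loss where none occurred. Total length errs the other way, growing with coverage. Pairing visits fixes neither problem.

We recommend measuring the same patch of cornea throughout. She should bring the mosaics to one scale and orientation, center them on the whorl, and mark unreadable spots as missing. She should then keep only positions captured in every patient at both visits, divide the nerve length there by that area, and calculate one change per patient.

Comparing mosaic areas between visits will show how uneven the coverage was. She should also present both versions of the density change, because an effect that dwindles in the matched patch points to coverage. Whether the drop helps nerves farther out will remain unanswered.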